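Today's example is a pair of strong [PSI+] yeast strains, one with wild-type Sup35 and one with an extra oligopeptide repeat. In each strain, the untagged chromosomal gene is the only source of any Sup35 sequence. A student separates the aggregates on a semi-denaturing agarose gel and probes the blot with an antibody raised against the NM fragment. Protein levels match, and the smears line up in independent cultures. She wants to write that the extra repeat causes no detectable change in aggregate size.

She can write exactly that. We would hesitate if her cells also made a tagged NM fragment, because that fragment joins aggregates and can erase a mutant's size shift, even at single copy with the native promoter and a matching mutation. We would then ask for strains without it. But look at where NM comes into her experiment. It was only the antigen used to raise the antibody. Her cells make full-length Sup35 alone, so she should compare the lane profiles as usual and report no detectable size difference.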